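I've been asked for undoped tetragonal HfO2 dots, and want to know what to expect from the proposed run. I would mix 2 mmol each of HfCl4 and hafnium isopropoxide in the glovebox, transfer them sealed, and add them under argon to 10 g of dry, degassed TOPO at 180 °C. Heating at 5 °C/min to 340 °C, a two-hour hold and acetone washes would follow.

Hydrolysis is the obvious fear, but the solvent is dry and the solids never meet air. What catches my eye is that a complete reaction mixture spends half an hour warming. Whenever crystals can form before the set point, the temperatures along the way may decide their structure.

Here nucleation probably begins between 200 and 340 °C, where growth along one axis is favored. I should expect monoclinic rods, roughly 8 by 3 nm, and would have nothing tetragonal to hand over.

To get tetragonal dots, the precursors must go into TOPO that is already at 340–390 °C. I'll heat the solvent alone to 340 °C and tip in the premixed powder all at once, stirring hard against an argon counterflow, behind a shield in the hood. Starting with the same hold, I expect dots near 4.3 by 3.4 nm. Adding at 390 °C keeps the phase and makes them slightly smaller.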